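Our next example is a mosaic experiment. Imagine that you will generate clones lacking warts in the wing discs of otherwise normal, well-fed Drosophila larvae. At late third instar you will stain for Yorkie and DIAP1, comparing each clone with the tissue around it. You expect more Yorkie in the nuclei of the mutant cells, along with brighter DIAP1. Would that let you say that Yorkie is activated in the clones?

Yes, it would. Remember when these stains deceive us: TOR has to have changed. Abnormally high TOR lowers DIAP1 in wing discs without detectably moving Yorkie reporters, and low TOR in the pouch makes Yorkie more nuclear while its targets fall. Those experiments need several transcriptional reporters validated by Yorkie knockdown. But your larvae are well fed, and you are removing only warts, which leaves TOR activity in wing discs unchanged. This is a direct Hippo manipulation, so stain as planned and read nuclear Yorkie with higher DIAP1 as activation.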